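A complex I inhibitor dose that fully blocks respiration in one cultured cell line can fall far short in another. The gap depends on the drug. Acute blockade takes about twenty times more BAY 87-2243 in B16-F10 mouse melanoma cells than in SKOV3 and HCT116 human cancer cells, but only about twice as much EVP 4593. These doses rest on few replicates, so use them to center your own titration.

| Inhibitor | SKOV3 and HCT116 | B16-F10 |
|---|---|---|
| BAY 87-2243 | 1 µM | 20 µM |
| IACS-010759 | 1 µM | 5 µM |
| EVP 4593 | 100 nM | 200 nM |

Growth does not reveal the gap. Over 72 hours, 1 µM BAY 87-2243 slows B16-F10 about as much as the human lines. Whether the respiratory gap persists that long is not established.

How high a dose looks is a poor guide to specificity. In B16-F10, 20 µM BAY 87-2243 slows growth but spares complex I knockouts. The same concentration of EVP 4593 slows those knockouts too, so it also acts elsewhere. At its tabulated dose, EVP 4593 still slows parental cells, but spares knockouts and avoids heavy apoptosis.

Why B16-F10 needs more is unsettled. A mouse–human difference at the predicted BAY 87-2243 binding site is one possible explanation. Another is that this line handles drugs differently. A general species rule is not established.

Set the dose in every line you use:

1. Titrate above and below the planned dose. Measure basal oxygen consumption, then add inhibitor, oligomycin, separately titrated FCCP, and rotenone with antimycin A. Match the vehicle, keeping DMSO at or below 0.1%.
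2. Take the lowest dose that abolishes maximal, FCCP-stimulated respiration.
3. Compare treated with vehicle growth in parental cells and isogenic complex I knockouts, such as NDUFS3 knockouts. Treating for 72 hours in high-glucose medium with pyruvate and uridine works. Only parental cells should slow.
4. Confirm in permeabilized cells that pyruvate/malate-driven ATP synthesis falls sharply while succinate-driven synthesis persists.

Metformin has no fully blocking, specific dose in these lines. It does little acutely. After 24 hours of preincubation, 2–10 mM abolishes basal respiration, but abolishing maximal respiration takes 50 mM, and lower doses already slow knockouts.

Check before using the tabulated doses in other lines, primary cells or nutrient-restricted media. The knockout test misses off-target effects that leave growth unchanged.

Use the lowest dose that abolishes maximal respiration in your cells, provided it spares the knockouts. If they also slow, change the dose or drug before attributing the effect to complex I.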